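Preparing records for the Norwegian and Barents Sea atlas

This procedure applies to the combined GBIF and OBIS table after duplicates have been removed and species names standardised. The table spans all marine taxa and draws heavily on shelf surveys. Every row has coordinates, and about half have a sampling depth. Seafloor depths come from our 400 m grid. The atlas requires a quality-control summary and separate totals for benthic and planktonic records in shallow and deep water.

1. Flag records that fall beneath their pixel, and never delete them. Deletion can take roughly half of those with depths, mostly shelf records that may be sound, and leave only about one in twenty benthic. With depths positive downward, compute d = sample depth − pixel depth. Take t from reported depth accuracy and withhold d > t from habitat totals.
2. Independently, exclude records listed deeper than 500 m but located in the shallower zone. Publish both rates, because this check typically catches just a few per thousand and a combined figure would hide the difference.
3. Classify the remainder as benthic (|d| ≤ t) or planktonic (d < −t). List coastal rows lacking pixels separately, since they were never tested.
4. Place rows without depth in zones by coordinates and mark them, so that richness estimates can use them.
5. Pilot the procedure on randomly drawn rows before quoting losses, because laboratories do not all see the same pattern.
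6. Map the flags, vary t and trace familiar seabed species, because filtering can exaggerate benthic gaps.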